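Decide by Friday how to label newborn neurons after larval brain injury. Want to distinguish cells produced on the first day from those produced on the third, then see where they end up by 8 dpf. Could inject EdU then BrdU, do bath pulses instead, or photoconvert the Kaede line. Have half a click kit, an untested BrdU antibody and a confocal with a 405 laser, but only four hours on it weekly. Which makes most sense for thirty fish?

I'd go with bath pulses, EdU on day one after injury and BrdU on day three, then fix at 8 dpf. That dates both cohorts, avoids injecting thirty fish twice and lets me spread imaging over several weeks. Kaede marks cells present at conversion, so it doesn't establish when they divided, and it needs the confocal on fixed days.

I'll start with 500 µM EdU and 10 mM BrdU in embryo medium with 1% DMSO, about four hours each, rinsing well afterwards and including uninjured siblings. After overnight fixation in 4% PFA at 4°C, I'll permeabilise and do the click reaction, then treat with 2 M HCl for about an hour at room temperature, neutralise and stain for BrdU. I also need HuC/D to show that labelled cells are neurons, with primaries I can detect separately. Acid destroys fluorescent protein signal, so I can't rely on a reporter for that.

The antibody is the thing to test before Friday, since many BrdU antibodies also bind EdU. I'll run a few EdU-only, BrdU-only and unlabelled larvae through the full protocol, fixing straight after the pulse and checking that HuC/D survives the acid. If it cross-reacts, I'll order clone MoBU-1. If BrdU is faint, I'll adjust the acid step first, and inject only if bath uptake proves poor.

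Staining five to ten larvae per tube in 100 to 200 µL should stretch the half kit. At roughly fifteen minutes per brain, thirty fish need about eight confocal hours, so I'll book three weeks and mount beforehand.

If BrdU won't work, my fallback is EdU alone, with fifteen fish pulsed on each day. That still shows where each cohort ends up, though in separate animals. Kaede only becomes the better choice if I want to follow migration from a particular region in a few live fish.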